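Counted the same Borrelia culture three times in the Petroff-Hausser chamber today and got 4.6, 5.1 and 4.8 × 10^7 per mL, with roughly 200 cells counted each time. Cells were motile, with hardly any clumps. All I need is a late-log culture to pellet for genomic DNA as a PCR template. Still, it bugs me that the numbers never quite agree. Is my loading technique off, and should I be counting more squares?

Nothing suggests your loading is off, and you don't need to count more squares. Your culture is at about 4.8 × 10^7 per mL, which is fine for a late-log DNA prep.

Cells land on the grid at random, so a count of 200 has an expected standard deviation of about 14 cells, or 7%, even with perfect technique. Your three counts vary by about 5%, comfortably within that. Halving the error would take four times as many cells and wouldn't change what you do next.

Go ahead and harvest. Spin 5 to 10 mL at about 8,000 × g for 10 minutes, wash once in PBS to remove the BSK, and extract or freeze the pellet. Pipette off the supernatant, because Borrelia pellets are small and can slide.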